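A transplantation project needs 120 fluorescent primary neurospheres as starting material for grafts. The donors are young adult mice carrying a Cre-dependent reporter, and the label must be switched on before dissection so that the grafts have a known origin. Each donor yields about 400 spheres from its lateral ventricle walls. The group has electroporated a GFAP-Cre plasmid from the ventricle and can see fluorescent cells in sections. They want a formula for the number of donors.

The customary calculation multiplies sphere yield by transfection efficiency, which wrongly assumes that sphere founders take up plasmid as readily as other cells.

Consider how a fluorescent sphere arises. Its founder, or an ancestor, must receive Cre DNA and then recombine the reporter. The labeled fraction is therefore p = a × r, where a is the fraction of founder lineages reached and r is the probability of recombination once reached.

Ventricular electroporation mostly reaches the ependymal layer, leaving a near zero. Changing promoters alters only r, and waiting eight weeks does not bring the marked cells into the founder pool. They generate a few neurons in vivo, but their growth in culture stops at 5-10 cells. An inherited transgene makes a equal to one, which leads to this procedure.

1. Use GFAP-CreERT2 reporter donors and induce with tamoxifen, accepting some labeling of deeper astrocytes. If origin ceases to matter, simply transfect cultured sphere cells.

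2. Pilot about three mice per route, with tamoxifen as the positive control. Verify plasmid delivery in sections from parallel animals. This check matters because the evidence covers few animals and one protocol.

3. Fix a sphere size cutoff in advance. Tally tiny clusters separately, expecting them to peak around two weeks and mostly vanish by four.

4. Passage fluorescent spheres to establish self-renewal.

5. Calculate p as labeled full-sized spheres divided by all full-sized spheres. Each donor supplies p × 400, so donors needed = 120/(p × 400), rounded up.

6. If none of N spheres is labeled, solve (1 − p)^N = 0.05 to obtain an approximate 95% upper bound of 3/N, ignoring differences between mice. Since p could be zero, no donor count assures success. Change the labeling route instead of enlarging the order.

This reasoning about access should not be assumed for embryos, neonates, viral delivery or spinal cord.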